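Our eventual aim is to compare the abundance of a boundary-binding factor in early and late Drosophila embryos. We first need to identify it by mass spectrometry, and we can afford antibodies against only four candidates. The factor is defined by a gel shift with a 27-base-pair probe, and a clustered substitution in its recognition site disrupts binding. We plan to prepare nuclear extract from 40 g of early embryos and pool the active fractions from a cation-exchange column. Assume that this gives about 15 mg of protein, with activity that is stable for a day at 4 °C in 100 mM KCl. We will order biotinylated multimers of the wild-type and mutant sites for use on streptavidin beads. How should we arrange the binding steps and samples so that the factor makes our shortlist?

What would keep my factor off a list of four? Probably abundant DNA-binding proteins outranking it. Would one wild-type versus mutant comparison deal with them? I doubt it, because cation exchange enriches basic proteins, and a scarce factor could be buried among them. It might also bind mutant multimers weakly, so striking out shared hits could discard it.

Can I remove the background before capture? Mutant beads should take out sticky proteins while leaving most of the factor. Wild-type beads should take out both, giving me a similarly cleared control that lacks the factor.

I will therefore divide the pool equally, with poly(dI-dC), in 100 mM KCl at 4 °C. After an hour on mutant beads, the experimental supernatant moves to fresh wild-type beads. The control goes through the reverse order, again transferring the supernatant. Both rounds fit within a day. I will wash the final beads alike, step-elute with salt and analyse the active fraction beside its control counterpart, choosing the four proteins that best combine enrichment with abundant spectra and peptides.

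My one precaution is to trial the first round by gel shift, adjusting beads and carrier until only wild-type beads deplete the activity. Given that result, I think the factor will probably make my list.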